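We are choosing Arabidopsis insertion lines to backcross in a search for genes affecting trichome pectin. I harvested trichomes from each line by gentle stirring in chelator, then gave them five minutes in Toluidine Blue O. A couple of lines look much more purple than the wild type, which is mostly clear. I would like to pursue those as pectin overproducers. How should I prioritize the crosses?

Gently stirred trichomes usually remain pale after five minutes in this dye even when they contain pectin. They need about an hour, while bead-vortexed cells color almost at once. Wall damage is the likely, though unproven, reason. Your purple lines might simply have fragile or permeable walls, so postpone the crosses until you have rescored them.

Take washed aliquots of the wild type and each candidate, add an equal volume of 0.02% dye, and leave them in the dark for 5, 30, 60 or 120 minutes. Find a time by which the share of pinkish purple cells has stopped climbing in every genotype, and compare all lines there. Expect to use an hour or longer. Run vortexed cells as a reagent check and Ruthenium Red as a second test for pectin.

If the wild type catches up, the early contrast gives you no grounds for calling those lines overproducers. Prioritize differences that persist, and measure pectin chemically before committing to a cross, since equally purple walls can still hold different amounts.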